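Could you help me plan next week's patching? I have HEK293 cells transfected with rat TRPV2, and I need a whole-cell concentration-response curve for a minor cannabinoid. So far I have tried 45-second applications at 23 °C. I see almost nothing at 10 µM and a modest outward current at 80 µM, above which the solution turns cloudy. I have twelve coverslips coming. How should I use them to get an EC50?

The size and speed of these currents are separate problems. Heat priming fixes the size, but primed cells at 23 °C may still be far from steady state after minutes. Your 45-second readings would distort the curve, so record warm as well.

1. Use calcium-free solutions with 5 mM EGTA outside and 10 mM inside. Patch one cell per coverslip, since its neighbors get heated too.
2. At −70 mV, without cannabinoid, ramp once to about 60 °C at 5 °C/s. Inward current should surge near 55 °C.
3. Cool to 42 °C and stay there.
4. From 0 mV, run −100 to +100 mV ramps at 0.4 V/s every second. Once the baseline settles, apply 10, 20, 40, 60 and 80 µM, each to a plateau.
5. Fit baseline-subtracted currents to I = Imax/[1 + (EC50/c)^h], with concentration c and Hill coefficient h, treating −100 and +100 mV separately.

Reserve coverslips for heated vehicle and untransfected controls. This approach rests on one agonist, so confirm that yours levels off near 80 µM before quoting an apparent EC50 for these conditions.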